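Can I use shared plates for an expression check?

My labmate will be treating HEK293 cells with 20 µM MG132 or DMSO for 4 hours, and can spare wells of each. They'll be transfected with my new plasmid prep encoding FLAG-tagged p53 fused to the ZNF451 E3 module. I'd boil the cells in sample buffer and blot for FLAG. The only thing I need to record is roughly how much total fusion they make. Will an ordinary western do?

Yes, an ordinary western will do, and you can use both sets of wells.

MG132 becomes a concern with this construct when you want to measure or recover its SUMO2/3 conjugates. That dose and time lower the SUMO2/3 signal on the fusion immunoprecipitated from cleared HEK293 lysates. Labs don't all get the same outcome from proteasome inhibition, so people doing that experiment should check it against vehicle themselves. You are recording only total fusion, and the 4-hour treatment doesn't significantly change that. You can follow the usual routine.

1. Ask for an untransfected well too, so that you can recognize background bands from the FLAG antibody.
2. Harvest all the wells together. Rinse gently with cold PBS, since HEK293 cells detach easily.
3. Add the same volume of SDS sample buffer to each well, collect the lysates and heat them at 95 °C for 5 minutes. Sonicate briefly if DNA makes them too viscous to pipette.
4. Load equal cell equivalents. Include a twofold and a fourfold dilution of one sample to see whether the signal tracks the amount loaded.
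5. Transfer, stain the membrane for total protein and image it. Then probe for FLAG and take an unsaturated exposure.
6. Measure the main fusion band together with any slower-migrating FLAG-specific bands, because modified forms are part of the total. Subtract background and divide by the total-protein signal for that lane.

Label which wells had the drug, as you would for any treatment. You don't need an immunoprecipitation or a SUMO2/3 blot to answer your question. Take the spare wells, run the western, and report the normalized FLAG signal as your expression level.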